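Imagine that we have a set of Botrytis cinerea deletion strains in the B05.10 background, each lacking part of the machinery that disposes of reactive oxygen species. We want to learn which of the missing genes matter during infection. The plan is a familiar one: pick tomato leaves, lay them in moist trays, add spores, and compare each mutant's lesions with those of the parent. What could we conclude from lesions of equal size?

We could conclude only that the mutant does well on detached tomato. These strains lose little or no virulence there, yet some are distinctly impaired on attached bean, Nicotiana benthamiana and Arabidopsis, chiefly those lacking SOD1. Perhaps tomato mounts a weaker burst, or perhaps picking the leaf changes things. Neither explanation has been proved.

So the central instruction is to put mutants and parent on all four hosts at once. Each host gives a partial view. Bean and N. benthamiana reveal an ap1 defect that Arabidopsis misses, whereas only Arabidopsis reveals the added cost of losing AP1 from sod1.

Do three runs, each with five plants per host and no fewer than three inoculations per plant and strain. Start from ungerminated conidia, 100,000 per millilitre, because germinating them beforehand toughens the parent against oxidants. Tomato and bean receive 20 µL droplets in Gamborg's B5 containing 25 mM glucose. Arabidopsis needs B5 with 50 mM glucose and 0.3% agar. For N. benthamiana, put down 10 µL of the bean medium and cover it with a spore-bearing water-agar plug.

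Read the lesions at 60 hours and fit a strain × host interaction. That term asks whether the penalty for losing a gene depends on the plant.

To ask next whether the plant's burst causes a defect, compare Arabidopsis Col-0 with the activation-impaired RBOHD S39A/S339A/S343A line at 48 hours, recording lesion size and frequency. The ap1sod1 and ap1sod1cat2 mutants partly recover, forming lesions roughly one and a half to two times as often, because that burst causes part of their defect. The parent benefits too, so look for a gain beyond the parent's. Not every mutant shows one, and its absence doesn't exclude a role for host oxidants.

When a mutant looks normal in the tray, then, take it to attached leaves of several hosts before you call its gene dispensable.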